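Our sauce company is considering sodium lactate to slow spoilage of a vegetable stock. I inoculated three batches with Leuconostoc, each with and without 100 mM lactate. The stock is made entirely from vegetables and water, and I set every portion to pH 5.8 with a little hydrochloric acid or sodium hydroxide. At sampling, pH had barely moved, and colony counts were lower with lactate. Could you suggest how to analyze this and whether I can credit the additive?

Dismissing the lower counts as a buffer artifact would be a mistake. That worry belongs to assays containing strong added buffer, which can be harmless alone yet intensify an acid's inhibition, and so must be tested at several levels, including none. You used the actual stock with no buffer added, and its pH held.

Go ahead with the usual comparison. Within each batch, subtract the treated log10 count from the untreated one. Report the mean difference and its 95% confidence interval as the effect of sodium lactate under your storage conditions.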